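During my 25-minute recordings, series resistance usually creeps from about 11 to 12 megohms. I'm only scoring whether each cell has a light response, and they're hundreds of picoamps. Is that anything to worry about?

No, that's a good, stable recording. A rise from 11 to 12 megohms is about 9%, comfortably inside the usual limits of a 20% change and an absolute value of 20 to 25 megohms.

For a 500 pA current, the extra megohm adds only 0.5 mV of voltage error. It may round off the peak very slightly, but it can't make a response of hundreds of picoamps disappear or create one in a silent cell, so your scoring is unaffected.

Keep monitoring with a 5 mV test step on each sweep, apply the same exclusion rule to responders and nonresponders, and state it in your methods. There's no need to add compensation or discard any of these cells.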